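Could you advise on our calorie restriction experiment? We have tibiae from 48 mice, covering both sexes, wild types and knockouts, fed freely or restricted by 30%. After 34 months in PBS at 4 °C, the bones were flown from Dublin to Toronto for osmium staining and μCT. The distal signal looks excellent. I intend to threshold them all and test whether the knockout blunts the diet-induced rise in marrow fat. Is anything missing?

Add a check of cortical integrity before you threshold. Bones with this history can tear along the proximal shaft and lose enough marrow to conceal a diet or genotype effect. Your excellent distal signal would survive that loss. Whether storage or flying is responsible is uncertain, so let the images decide which bones are affected.

1. Have someone code the scans. Brighten the faint cortex and inspect all slices before drawing contours. Score rupture where the wall is split and marrow is absent or protruding, disregarding narrow vascular canals.
2. Tally ruptures by genotype, diet, sex and batch. Extra damage among restricted knockouts could mimic the blunting you are testing for.
3. Measure fat above and below the tibia-fibula junction with one threshold. Compare ruptured and intact bones within matching groups, expecting only proximal and total fat to fall.
4. Test the genotype-by-diet interaction for proximal and total fat in intact bones. Include undamaged distal regions if they compare well, and state each sample size.

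Any group lacking intact bones yields only lower bounds for proximal and total fat. There is no established correction factor.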